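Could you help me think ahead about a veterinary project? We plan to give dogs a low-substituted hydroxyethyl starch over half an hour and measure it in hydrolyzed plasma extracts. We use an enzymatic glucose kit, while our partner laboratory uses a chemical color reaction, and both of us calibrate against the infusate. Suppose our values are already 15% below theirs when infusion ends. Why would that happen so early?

Measure total glucose, for example with o-toluidine, from the first sample onward, and never rescale the assays to agree there. Your kit misses substituted glucose. An early gap occurs in pigs, probably because amylase cleaves lightly substituted starch and it clears during infusion. That is plausible in dogs, but color-assay interference or nonlinearity could also contribute.

Run both assays on pre-dose plasma and on immediately processed cold spikes spanning your range. If blanks are high or spikes disagree, fix interference or calibration. If only post-infusion samples disagree, report total-glucose results throughout.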